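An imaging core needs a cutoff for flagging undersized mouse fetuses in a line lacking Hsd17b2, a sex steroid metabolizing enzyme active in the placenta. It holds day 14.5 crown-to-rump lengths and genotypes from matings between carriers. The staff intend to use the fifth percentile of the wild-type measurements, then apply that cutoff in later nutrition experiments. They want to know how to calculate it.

First obtain reference fetuses from wild-type × wild-type matings, run alongside new carrier matings and matched for colony, age and parity. The reason follows from what determines length.

Let normal mean length be N. A carrier mother and mutant neighboring placentas may change hormone exposure for the entire litter, adding a shift S. A null's own genotype adds D. The reference fetuses therefore average N, wild types from carriers average N + S, and nulls average N + S + D.

Sibling differences reveal D alone. Likewise, a percentile taken from wild-type siblings moves with S, so if the whole litter lags, the cutoff falls and stunted fetuses pass as normal.

Estimate S by subtracting the reference mean from the wild-type sibling mean, adjusting for sex and litter size and treating litter as a random effect. Take the fifth percentile from the reference group, sampled across many dams, and recalculate it for each gestational age. Evidence for such shifts comes from Dio3 in one strain. If your interval for S is narrow and near zero, the sibling baseline will serve.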